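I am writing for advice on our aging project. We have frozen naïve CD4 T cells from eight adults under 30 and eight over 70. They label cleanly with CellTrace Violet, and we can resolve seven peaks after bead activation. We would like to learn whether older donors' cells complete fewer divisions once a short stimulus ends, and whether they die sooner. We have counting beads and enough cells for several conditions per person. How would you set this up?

The decisive choice is the medium after washout, which should contain IL-2 blockers and added IL-2 together. In plain medium, an age difference could merely reflect IL-2 secretion. With blockers alone, cells die before you can reliably place the division plateau. A modest supplement under CD25 blockade preserves them without lengthening the burst, even at about three times the antibodies' neutralizing capacity.

1. Stimulate the labeled cells for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2.
2. Take off the beads, wash twice, and count a baseline aliquot.
3. Plate the main wells in complete medium with anti-IL-2 clone MQ1-17H12 (5 µg/mL), basiliximab (1 µg/mL) and recombinant human IL-2 (31.6 U/mL).
4. For every donor, also plate wells with just the antibodies and wells with just medium.
5. On each of the next four days, use a viability stain and counting beads to obtain N_i, the live count in generation i.
6. Calculate C_i = N_i/2^i. Follow survival as ΣC_i relative to baseline, and division as Σ(i × C_i)/ΣC_i. Compare the age groups on each donor's maximum mean division number in the main wells.

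Try this on spare cells from both age groups first, since the concentrations come from a single laboratory. The supplement should leave you larger late cohorts than antibodies alone, with the same mean division wherever both have enough cells. Stain for Myc too, because it governs how long division continues and should decline similarly in both. Lower the IL-2 if it adds divisions, and validate again if you change antibodies, weaken the stimulus or move to memory cells.

For your survival question, read all three conditions, because both blocking and supplying IL-2 can conceal differences in its production. Should the groups separate only in plain medium, measure supernatant IL-2 and surface CD25 before attributing that to their survival programs.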